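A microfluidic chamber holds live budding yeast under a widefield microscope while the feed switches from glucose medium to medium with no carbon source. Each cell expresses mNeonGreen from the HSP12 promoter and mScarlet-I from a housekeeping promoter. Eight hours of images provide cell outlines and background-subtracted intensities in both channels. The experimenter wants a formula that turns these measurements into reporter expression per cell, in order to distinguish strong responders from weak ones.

Write a cell's total fluorescence as protein amount times the fraction able to emit. With promoter output A and general expression capacity C, and ignoring instrument constants:

Green = A × C × f_green

Red = C × f_red

Green/red = A × f_green/f_red

The quotient tracks A only if the last factor is shared by all cells. Each fraction follows approximately:

f = 1 / (1 + 10^(pKa − pH))

Although the two proteins are usually listed with similar pKa values, yeast estimates are near 5.4 for mNeonGreen and 4.0 for mScarlet-I. The factor is therefore about 1 at neutrality and about 0.3/0.9 at pH 5. This threefold gap is a calculated illustration. Since losing glucose drives only some cells strongly acidic, a single value of A yields two apparent classes. Neither a common scaling constant nor reversed colors can cancel a cell-specific factor.

The solution is to let the stable fluorophore carry A and estimate C from size:

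Responsive mScarlet-I / size ∝ A × f_red ≈ A

On a cytometer, this is red height divided by forward-scatter height. For images, use total red divided by volume estimated from the outline. That substitution needs its own validation, and neither size measure captures all of C.

In practice, build HSP12-driven mScarlet-I and verify it with a known inducer such as heat shock. Score only isolated, unbudded cells. Pass constitutive versions of each color through the same feed switch, requiring red to scale with size and red/size to stay unimodal. A split in constitutive green would undermine any similar split in the original sensor.

Finally, coexpress pHluorin2 with the red reporter, omitting the spectrally overlapping mNeonGreen. Its violet-excited/blue-excited green ratio falls with acidification. Near hours four and eight, fit two Gaussian components to this ratio and compare red/size between them. Only differences that survive are candidates for regulation, and unequal growth may still contribute.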